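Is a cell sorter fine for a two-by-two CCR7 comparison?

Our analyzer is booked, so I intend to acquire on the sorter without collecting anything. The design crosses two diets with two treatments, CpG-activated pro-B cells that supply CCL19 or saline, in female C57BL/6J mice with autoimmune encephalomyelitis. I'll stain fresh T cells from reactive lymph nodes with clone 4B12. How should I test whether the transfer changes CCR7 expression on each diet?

Best answer: On any instrument, bound CCL19 masks CCR7 in these nodes and dims staining, mimicking downregulation. A brief acid wash largely removes the difference from controls. Results differ between labs, so check yours by splitting every sample. Wash one half in 0.2 M acetic acid with NaCl (conventionally 0.5 M; confirm against a stripping protocol), trying 15–60 seconds on ice first. Mock-wash the other in neutral buffer. Return both to neutral buffer, Fc-block and stain. Within each diet, report both CCR7-positive percentages, and call it masking if only acid raises recipients toward controls.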